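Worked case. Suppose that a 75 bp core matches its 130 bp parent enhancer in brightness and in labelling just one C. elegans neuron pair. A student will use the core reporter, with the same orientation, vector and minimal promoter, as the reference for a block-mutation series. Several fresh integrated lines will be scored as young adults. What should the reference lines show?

Mosaic loss of the transgene is the familiar worry, but these lines are integrated.

A subtler issue is that a fragment is standing in for a whole. This misleads when trimming changes how the fragment is controlled and its behaviour is then assumed to hold elsewhere. A dim, broadly active core, for example, can work alone yet be silent between substituted flanks, for unknown reasons.

This core, however, retains both strength and specificity, which makes it a proper reference, and it will stay in the surroundings where it does so. Expect bright expression confined to the neuron pair, with ordinary variation among lines. The student should proceed with the 75 bp reference, score the pair and other cells in each mutant alongside it, and report the results as requirements of that reporter.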